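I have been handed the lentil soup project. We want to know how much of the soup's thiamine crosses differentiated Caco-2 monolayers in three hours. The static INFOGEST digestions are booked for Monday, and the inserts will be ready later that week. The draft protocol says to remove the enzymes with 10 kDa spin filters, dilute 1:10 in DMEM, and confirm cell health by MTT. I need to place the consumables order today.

I will filter the digests through 3 kDa membranes instead. A 10 kDa filter removes intact enzymes, but its filtrate can make monolayers leaky at 1:10 despite normal MTT, inflating thiamine transport. A 3 kDa filtrate generally preserves the barrier at that dilution, while 1:5 depends on the food.

Results vary between labs, so I will pilot three hours of exposure, measuring electrical resistance (TEER) before and after. The treated after/before ratio must reach 80% of the medium-only ratio, and viability must reach 80% of control. Otherwise, I will dilute further.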